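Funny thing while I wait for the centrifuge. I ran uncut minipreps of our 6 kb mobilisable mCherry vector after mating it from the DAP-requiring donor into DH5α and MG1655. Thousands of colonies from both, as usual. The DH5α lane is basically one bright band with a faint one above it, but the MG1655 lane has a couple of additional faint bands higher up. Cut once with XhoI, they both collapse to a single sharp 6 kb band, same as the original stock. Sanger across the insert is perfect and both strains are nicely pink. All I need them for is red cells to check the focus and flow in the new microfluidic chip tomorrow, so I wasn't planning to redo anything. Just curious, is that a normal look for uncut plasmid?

Yes, that's completely normal. The bright band is supercoiled monomer, and the faint one above it is usually nicked circle. The extra bands from MG1655 are most likely dimers and higher multimers: it has working RecA, so plasmid copies recombine with each other, whereas DH5α is a recA mutant and keeps them mostly as monomers.

Your XhoI digest fits that nicely. A multimer is just head-to-tail repeats with one site per copy, so every form cuts down to the same 6 kb piece.

There's nothing to redo, and either strain will give you the red cells you need for the chip tomorrow.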